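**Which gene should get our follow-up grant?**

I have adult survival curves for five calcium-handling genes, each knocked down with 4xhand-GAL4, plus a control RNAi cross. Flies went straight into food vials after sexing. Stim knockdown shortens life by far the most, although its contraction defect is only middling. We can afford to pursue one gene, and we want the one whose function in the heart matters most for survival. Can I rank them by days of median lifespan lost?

**Best answer:** That ranking could put Stim first for deaths unrelated to the heart. Stim knockdown with 4xhand-GAL4 also damages wings, probably through the wing hearts, and may leave flies trapped in food. This can inflate its deficit roughly 2.5-fold, but that factor cannot be applied across genes. Repeat the assay, removing both wings from every fly on its eclosion day, including controls and normal-looking flies. Rank by wingless control median minus wingless knockdown median. Before committing the money, cross-check your leaders with tinC-GAL4, which spares the wings.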